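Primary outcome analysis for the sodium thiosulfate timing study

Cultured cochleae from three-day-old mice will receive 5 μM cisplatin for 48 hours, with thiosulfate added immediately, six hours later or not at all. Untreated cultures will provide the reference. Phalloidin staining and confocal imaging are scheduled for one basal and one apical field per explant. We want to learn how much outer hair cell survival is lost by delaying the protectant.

A bundle appears in a phalloidin image because its actin remains, whether or not a cell is still attached. Cisplatin can remove the body and spare the bundle, so surface scoring may overstate survival by several percent and distort a small timing effect.

We will therefore counterstain for myosin VIIa and inspect successive optical sections under every bundle. In all arms, only bundles continuous with a labeled body will qualify as survivors. At each location, the outcome will be the arm's mean qualifying count, expressed as a percentage of the untreated mean.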